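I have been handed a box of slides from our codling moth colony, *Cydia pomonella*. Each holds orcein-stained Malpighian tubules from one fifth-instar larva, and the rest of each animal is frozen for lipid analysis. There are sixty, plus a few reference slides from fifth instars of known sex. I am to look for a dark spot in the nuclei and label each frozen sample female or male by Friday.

The spot is sex chromatin, formed by the many W chromosome copies in a polyploid female nucleus. Before I call a blank slide male, I need to know whether a female of this age would show it. In *Lobesia botrana* she might not, because the body is clear in third instars but tiny or absent in the large nuclei of fifth instars. With that species I would want younger larvae or the gonads.

These are codling moths, though, and their body stays large and single at high ploidy. Fifth instars are suitable material, so ordinary scoring will do.

I will start with the reference slides to confirm that the stain shows the body in our females. Then I will inspect many nuclei from each larva, writing female where a body appears consistently and male where well-stained nuclei consistently lack one. An unreadable slide gets no call, as on any other day. There is no reason to request younger animals or thaw the carcasses, and I can begin this afternoon.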